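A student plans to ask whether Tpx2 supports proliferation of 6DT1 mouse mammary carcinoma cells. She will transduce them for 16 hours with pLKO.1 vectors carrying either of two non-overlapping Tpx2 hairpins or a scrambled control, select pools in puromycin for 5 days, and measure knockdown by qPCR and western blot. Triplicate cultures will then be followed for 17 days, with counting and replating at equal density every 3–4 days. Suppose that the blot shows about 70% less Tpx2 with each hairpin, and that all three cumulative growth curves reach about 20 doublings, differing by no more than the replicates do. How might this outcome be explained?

The blot describes the cells at the start, while the curves cover another 17 days, so I would first ask whether knockdown faded through silencing or overgrowth by weakly depleted cells. Overgrowth requires the depleted cells to grow more slowly, however, and with 70% depletion across the pool they must initially be the majority. Their lag would appear in the first passages and remain as an offset in cumulative doublings, even after recovery. A 20% slowing for just one week would cost roughly 1.6 doublings. Silencing would have to erase knockdown within days, in both pools, which is unlikely for integrated hairpins that remained effective through selection. A final blot would be a cheap confirmation.

The scrambled control could also carry a growth cost that conceals one from Tpx2 loss. All three pools share the vector, selection and handling, though, so a sequence-specific cost would have to match both independent hairpins by coincidence. Doubling about every 20 hours also gives little sign of sick controls.

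The likeliest explanation is that the remaining 30% or so of Tpx2 is enough for normal proliferation under these conditions. Tpx2 activates Aurora A and supports spindle assembly, but cancer cells often express it abundantly, and division need not slow until it falls below a threshold. Any cells depleted beyond that threshold may have been lost during selection. She can report that about 70% knockdown does not measurably impair 6DT1 growth in culture. This does not show that Tpx2 is dispensable, which would require near-complete, preferably acute, depletion.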